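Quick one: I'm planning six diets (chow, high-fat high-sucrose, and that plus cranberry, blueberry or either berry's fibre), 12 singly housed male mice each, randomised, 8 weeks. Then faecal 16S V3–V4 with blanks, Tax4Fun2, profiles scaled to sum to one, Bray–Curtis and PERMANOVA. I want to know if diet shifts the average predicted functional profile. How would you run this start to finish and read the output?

Your equal group sizes matter here. PERMANOVA can respond to differences in mouse-to-mouse spread as well as in averages, but that is mainly troublesome in unbalanced designs. With 12 independently housed mice per diet, it is fairly robust to unequal spread, so it suits your question.

Collect fresh pellets at the same time of day in week 8, freeze them promptly, and randomise diets across extraction batches and plates. Trim primers, denoise and merge with DADA2, remove chimeras and organelle reads, and check the blanks for contaminants. Run Tax4Fun2, recording the fraction of reads it could use in each sample, then scale the profiles and calculate Bray–Curtis distances.

Run adonis2 with diet as the factor and 9,999 permutations, alongside a PCoA plot and the usual betadisper summary of spread. Follow the overall test with planned, Holm-corrected comparisons: chow against high-fat high-sucrose, each supplement against high-fat high-sucrose, and each berry against its fibre. Chow may dominate the overall result, so these comparisons are what tell you about the berries.

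Report R² with each p-value. Expect small absolute distances, because bacteria share many core functions. A significant result means that diet shifted the average predicted functional profile, and R² gives the share of variation it explains. A non-significant comparison means you detected no shift at this sample size. Finally, compare individual pathways with false discovery rate correction to see which contribute.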